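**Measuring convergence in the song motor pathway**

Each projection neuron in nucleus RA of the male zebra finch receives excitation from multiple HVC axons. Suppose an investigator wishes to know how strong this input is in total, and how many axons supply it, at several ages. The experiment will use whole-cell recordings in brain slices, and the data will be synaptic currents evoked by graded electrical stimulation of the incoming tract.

Begin by choosing the plane of section experimentally. The customary straight parasagittal slice may give smaller maximal currents than a slice tilted by 26°, in which case it understates both strength and number. The size of the advantage has not been established, so compare the cuts before committing to either.

1. Set aside a few males of one age. Maximal current more than doubles between subsong and plastic song and then falls in adults, so mixed ages would confuse the comparison.
2. Bisect each brain along the midline. Mount one hemisphere for straight sections, and glue the other, dorsal side down, to a 26° ramp. Alternate which side is tilted and which is cut first.
3. Cut at 300 µm. Select the slice with the most RA (over 600 µm across) and the most HVC fibers.
4. Record at −70 mV in 50 µM picrotoxin, with 4 mM calcium and 4 mM magnesium to reduce excitability.
5. Stimulate about 1 mm dorsal to RA, following a fixed search routine to find the electrode pair giving the largest response. Accept only currents that rise smoothly to their peak, a sign of direct input.
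6. At an intensity producing 25–75% failures, take successful responses of consistent size as the single-fiber current.
7. Raise the intensity. The current is maximal when a stimulus more than three times stronger adds nothing.
8. Repeat in several cells per slice. Maxima vary widely, so each plane needs many cells in total.
9. Divide each cell's maximum by the mean single-fiber current for that age. The count assumes linear summation and is a lower bound in either plane.

A plane that consistently gives larger maxima with similar single-fiber currents recruits more inputs. If tilting brings no gain, verify its direction before deciding. Then adopt whichever plane recruits more, and use it for every age group.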